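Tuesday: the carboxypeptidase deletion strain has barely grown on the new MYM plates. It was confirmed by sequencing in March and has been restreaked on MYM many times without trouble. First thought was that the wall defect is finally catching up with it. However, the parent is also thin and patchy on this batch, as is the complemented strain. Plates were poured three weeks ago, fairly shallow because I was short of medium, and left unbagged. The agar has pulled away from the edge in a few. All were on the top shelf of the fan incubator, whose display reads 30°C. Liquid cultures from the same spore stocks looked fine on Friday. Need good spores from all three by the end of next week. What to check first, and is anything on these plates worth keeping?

The plates have most likely dried out. They were shallow, sat unbagged for three weeks and then went into moving air, and the agar is shrinking. With the parent and complemented strain also struggling, and the liquid cultures fine, I have no reason to blame the deletion or the stocks.

First I'll put a thermometer in a flask of water on that top shelf, in case it runs hotter than the display says. Today I'll also pour fresh MYM, 30 to 35 ml per plate, with the usual tap water and trace elements, and spread three or four plates per strain from the spore stocks. They can go lower down, away from the fan, in a loosely closed box with damp paper.

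A parent streak on an old plate in the same box, plus a fresh one on the top shelf, will separate bad plates from a bad position. Parallel SFM plates will cover a mistake in the MYM recipe. I should see growth by Thursday or Friday, and if it's poor everywhere, I'll replate from the liquid cultures and use another incubator. Five to seven days should give grey spores by the middle of next week, with a little slack for the mutant.

Nothing on the old plates is worth harvesting, especially as the mutant's few survivors could be suppressors. I'll bin them once the new ones are growing.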